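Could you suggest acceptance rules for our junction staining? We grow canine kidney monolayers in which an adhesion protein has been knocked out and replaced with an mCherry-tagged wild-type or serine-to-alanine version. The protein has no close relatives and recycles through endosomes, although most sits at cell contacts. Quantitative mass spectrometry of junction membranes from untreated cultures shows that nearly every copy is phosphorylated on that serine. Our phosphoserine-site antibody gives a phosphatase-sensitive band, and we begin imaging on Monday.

Use untreated wild type as your positive control, with the alanine line and the knockout as negatives. Wild type can be a misleading positive when the phosphorylated form is a fleeting pool away from the bulk of the protein. That calls for trapping the pool, or for an aspartate mimic that the antibody recognizes. Your mass spectrometry, however, shows that the junctional protein itself is phosphorylated, so neither is needed. Accept runs in which staining follows mCherry at contacts and the negatives stay at background. If wild-type junctions are blank, troubleshoot fixation and staining.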